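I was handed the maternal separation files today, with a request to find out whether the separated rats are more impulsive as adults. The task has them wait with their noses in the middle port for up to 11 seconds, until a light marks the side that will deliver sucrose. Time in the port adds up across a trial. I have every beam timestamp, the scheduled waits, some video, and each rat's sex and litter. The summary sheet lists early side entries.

The summary column is tempting, but it only catches a rat that carries a response through. One that backs out, checks itself and returns gets a clean score. Those cheaper, canceled responses should be several times more numerous, so I could miss an impairment by ignoring them.

I will therefore start from the raw timestamps. Each exit before the light becomes a premature initiation if the rat quickly returns without a side visit, or a false alarm if it reaches a side port early. Both will be primary outcomes.

I need duration limits for flicker and wandering off, which I will set with group labels hidden and verify on video. Then I can calculate events per trial, counting repeats and leaving out correction trials.

Easy waits could dilute a difference, so I am fixing a split at four seconds now. I will test rearing condition, hold length and their interaction, accounting for sex, litter and repeated measures. Before blaming impulsivity alone for extra initiations, I would want independent activity data.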